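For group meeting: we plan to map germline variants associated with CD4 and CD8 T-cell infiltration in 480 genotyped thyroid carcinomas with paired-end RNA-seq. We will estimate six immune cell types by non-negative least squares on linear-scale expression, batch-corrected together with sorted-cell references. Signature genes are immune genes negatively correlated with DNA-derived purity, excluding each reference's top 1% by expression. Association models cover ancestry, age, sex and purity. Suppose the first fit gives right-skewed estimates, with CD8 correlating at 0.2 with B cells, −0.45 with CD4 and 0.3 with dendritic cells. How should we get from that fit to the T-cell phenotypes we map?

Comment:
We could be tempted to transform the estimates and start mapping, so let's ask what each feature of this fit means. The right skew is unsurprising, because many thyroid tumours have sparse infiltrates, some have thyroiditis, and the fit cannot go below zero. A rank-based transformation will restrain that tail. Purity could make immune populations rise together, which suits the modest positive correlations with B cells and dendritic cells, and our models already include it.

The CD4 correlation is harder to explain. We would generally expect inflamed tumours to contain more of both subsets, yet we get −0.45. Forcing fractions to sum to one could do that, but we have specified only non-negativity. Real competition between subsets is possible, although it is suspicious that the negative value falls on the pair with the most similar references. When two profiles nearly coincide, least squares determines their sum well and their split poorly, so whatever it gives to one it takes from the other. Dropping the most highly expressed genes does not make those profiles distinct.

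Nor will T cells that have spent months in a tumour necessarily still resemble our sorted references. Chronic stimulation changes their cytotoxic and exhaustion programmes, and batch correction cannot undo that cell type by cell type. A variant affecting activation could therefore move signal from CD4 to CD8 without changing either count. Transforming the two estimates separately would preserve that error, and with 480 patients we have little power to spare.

Before giving up the split, though, we should ask which genes decide it. On a linear scale, a tenfold larger residual counts a hundredfold, so one enormous transcript can push the shared signal towards whichever reference fits it slightly better. We trimmed only genes that are high in the references. A gene that is moderate there but extreme in tumours is still in the fit, and could be producing the −0.45.

We should therefore find each tumour's most expressed signature gene, remove the union of these from all tumours and references, and refit, repeating until the anticorrelation eases. Above about −0.3 is a working cut-off, and reaching it validates nothing, since we selected for it. We will check that discriminating markers survive and that the estimates agree with subset staining in some tumours. Then we rank-normalise and map CD4 and CD8 separately, falling back on total T cells only if the anticorrelation persists or the markers run out.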